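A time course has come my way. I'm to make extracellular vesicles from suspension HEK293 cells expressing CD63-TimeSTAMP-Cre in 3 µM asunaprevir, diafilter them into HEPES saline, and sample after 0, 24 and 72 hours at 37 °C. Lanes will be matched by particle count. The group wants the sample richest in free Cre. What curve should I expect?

I'm tempted to sketch a rising one, but that treats inhibitor removal as a starting signal. Time helps only if a reaction is actually running, and one that runs in cells may not run in something purified from them. If NS3 is inactive in my vesicles, I'll spend three days choosing among equally poor samples.

What's known of this construct says just that: a flat line near zero, with strong fusion at 100 kDa throughout. I can't simply blame lingering drug, since vesicles made without it don't cleave further either. The cause is open.

The place to gain free Cre is production. I'll propose omitting asunaprevir, as cleavage seems slow enough for loading to happen regardless, and keeping one treated flask for reference. I'll harvest at 48 hours, freeze after purification, and compare the 38 kDa bands. If we need more, I'll try the C1A/S155D DnaB mini-intein.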